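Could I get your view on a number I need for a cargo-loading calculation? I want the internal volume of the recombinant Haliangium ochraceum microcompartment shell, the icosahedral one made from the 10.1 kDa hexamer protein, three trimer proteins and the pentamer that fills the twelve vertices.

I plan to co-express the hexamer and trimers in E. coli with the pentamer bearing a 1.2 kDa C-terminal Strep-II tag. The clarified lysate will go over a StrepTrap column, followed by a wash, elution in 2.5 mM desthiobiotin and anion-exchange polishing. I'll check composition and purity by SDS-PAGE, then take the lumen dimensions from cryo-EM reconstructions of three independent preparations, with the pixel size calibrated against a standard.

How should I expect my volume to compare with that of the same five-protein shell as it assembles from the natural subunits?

The size of an icosahedral shell like this is set by how its hexamers and trimers tile the facets and meet at the edges. The pentamers plug the vertices left by that lattice. Your only alteration is a short tag on those plugs, so I'd ask whether it could either change the tiling or occupy appreciable space inside.

A flexible C-terminal peptide is unlikely to reset the contacts between the other subunits, and capture on StrepTrap requires tags that are accessible from outside. Even if they all pointed inward, sixty copies at 1.2 kDa make 72 kDa, or roughly 90 cubic nanometres of protein. A shell about 40 nm across, with a lumen of roughly 30 to 35 nm, holds around 14,000 to 22,000 cubic nanometres. The tags would take up well under 1%, less than the effect of choosing where to draw the inner surface.

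So I'd expect essentially the same volume as the untagged five-protein shell. You can use your calibrated cryo-EM value in the loading calculation without a tag correction.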